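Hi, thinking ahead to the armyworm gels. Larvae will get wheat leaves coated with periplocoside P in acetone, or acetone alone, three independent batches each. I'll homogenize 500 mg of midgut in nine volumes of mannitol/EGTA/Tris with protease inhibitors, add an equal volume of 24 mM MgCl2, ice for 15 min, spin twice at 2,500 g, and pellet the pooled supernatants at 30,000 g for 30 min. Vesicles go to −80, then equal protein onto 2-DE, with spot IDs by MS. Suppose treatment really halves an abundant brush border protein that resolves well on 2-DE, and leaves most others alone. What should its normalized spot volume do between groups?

The step that decides what reaches your gels is the magnesium precipitation. Your mix gives 12 mM MgCl2, which aggregates most internal and basolateral membranes so that they come down at 2,500 g, while brush border vesicles stay suspended until the 30,000 g spin. These are standard conditions for caterpillar midgut, though the product is always enriched and never pure.

Could poor enrichment hide your change? The protein would have to be largely lost, or recovered very differently from treated and control larvae. An abundant brush border protein is just what this preparation retains, and both groups go through the same steps, with most other proteins unchanged. Carryover of other membranes should therefore dilute the spot about equally on both sides and leave the ratio intact. Any loss of enzyme activity during preparation or freezing is harmless here, because 2-DE denatures the proteins anyway and measures their amount. The cold and the inhibitors limit proteolysis.

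Normalization barely alters the result. If the protein made up, say, 5% of the total, halving it would give a ratio of about 0.51 at equal loading.

So its normalized spot volume should fall to roughly half the acetone control value, a log2 change near −1, with some scatter across the three batches. Most other spots should stay near a ratio of 1, and MS of the reduced spot should identify your protein.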